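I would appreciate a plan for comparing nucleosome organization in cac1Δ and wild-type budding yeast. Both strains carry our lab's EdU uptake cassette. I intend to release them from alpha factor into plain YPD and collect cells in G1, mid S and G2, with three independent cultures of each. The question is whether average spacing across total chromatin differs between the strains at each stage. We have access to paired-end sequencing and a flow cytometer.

Ordinary MNase-seq will answer this. Time courses in cac1Δ need special care when new DNA is labelled with EdU, because exposure that wild type handles may activate the mutant's checkpoint and severely disrupt its S phase. You are measuring total chromatin in cells released into plain medium. They will never meet the analogue, and unlabelled cac1Δ replicates with roughly normal timing. You therefore need neither an EdU pilot nor isotope gradients.

1. Grow both strains to early log phase in the same batch of medium. Handle one culture of each together, so that differences between days do not follow genotype.
2. Arrest with alpha factor, confirm the arrest under the microscope, and take the G1 sample.
3. Wash out the pheromone and release into YPD. Collect at short intervals, fixing cells with formaldehyde for chromatin and setting aside a little of each culture in ethanol for flow cytometry.
4. Use the DNA profiles to select the mid S and G2 samples.
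5. Make spheroplasts from the quenched, washed chromatin samples, and digest portions with several amounts of MNase.
6. Reverse the crosslinks, remove RNA and protein, and purify the DNA. Select digests with similar ladders, mostly mononucleosomes with a clear dinucleosome band, since the extent of digestion affects fragment lengths.
7. Prepare paired-end libraries that retain both fragment classes, and sequence the strains together.
8. Map mononucleosome midpoints, align genes on their +1 nucleosomes, and estimate spacing from the distances between successive peaks. Confirm any shift using dinucleosome lengths.

Calculate one spacing value for each culture at each stage. Then report the difference between mutant and wild type in G1, mid S and G2, with the variation among your three cultures, as your measure of how losing Cac1 changes total chromatin.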